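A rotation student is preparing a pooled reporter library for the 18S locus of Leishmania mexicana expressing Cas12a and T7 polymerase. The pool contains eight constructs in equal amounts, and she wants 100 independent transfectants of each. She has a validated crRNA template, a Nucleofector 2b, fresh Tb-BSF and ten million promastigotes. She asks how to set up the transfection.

Most people would try one routine Tb-BSF cuvette, and here that is right. Founders arise from independent integrations, so their number equals cells pulsed × efficiency. With Cas12a cutting, 10⁷ cells at roughly one in 2,000 give about 5,000.

That yield becomes limiting when a library needs millions of founders. Dense cuvettes with the Lonza Basic Parasite Nucleofector kit, roughly 20-fold more efficient, are then worthwhile. Eight constructs at 100-fold coverage need only 800 founders, leaving about a sixfold margin. She should transfect donor and crRNA template in Tb-BSF and select as usual.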